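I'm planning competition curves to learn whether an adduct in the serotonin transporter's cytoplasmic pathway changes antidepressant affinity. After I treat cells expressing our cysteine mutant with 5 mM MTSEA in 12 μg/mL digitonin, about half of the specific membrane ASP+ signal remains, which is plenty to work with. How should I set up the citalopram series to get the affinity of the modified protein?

First establish whether that remaining signal comes from modified protein. Even 5 mM MTSEA can miss cytoplasmic cysteines in poorly permeabilized cells, so you might measure the affinity of untouched transporters.

Raise digitonin stepwise from zero past 25 μg/mL, running an MTSEA series at each step. Wash, then normalize to matching detergent-only cells, checking that their membrane binding survives. Use the lowest dose giving maximal inhibition. If the residual signal disappears, there is nothing for citalopram to displace. If it plateaus with both detergent and reagent, run your competition curves under those conditions.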